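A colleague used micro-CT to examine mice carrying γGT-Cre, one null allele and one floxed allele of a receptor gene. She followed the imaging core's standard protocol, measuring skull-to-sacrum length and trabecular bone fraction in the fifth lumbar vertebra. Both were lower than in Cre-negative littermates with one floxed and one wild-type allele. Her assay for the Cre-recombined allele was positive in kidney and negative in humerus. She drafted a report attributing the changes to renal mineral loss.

The report measures the backbone but verifies specificity in the forelimb. A clean humerus cannot vouch for somite-derived vertebrae, and this driver is capable of spinal recombination when long bones show none. Micro-CT removes projection artifacts, but it cannot tell a local gene loss from a circulating influence.

She should apply her recombination assay to lumbar vertebrae, caudal vertebrae and isolated cord from several animals, with ear as the germline control. She should also reopen every scan, score vertebral fusion and wedging by genotype, and examine pups' tails.

Spinal excision would put both endpoints in doubt. Humeral length and microarchitecture, read alongside mineral and hormone levels, would then offer a sounder test of a systemic effect. Her design also needs Cre-negative null/flox controls, since the mutants lack one copy throughout the body.

Spinal deletion has not been proved to cause such defects, and its consequences will depend on the gene. Reporter mapping and a second proximal tubule driver would help determine whether it matters for her receptor.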